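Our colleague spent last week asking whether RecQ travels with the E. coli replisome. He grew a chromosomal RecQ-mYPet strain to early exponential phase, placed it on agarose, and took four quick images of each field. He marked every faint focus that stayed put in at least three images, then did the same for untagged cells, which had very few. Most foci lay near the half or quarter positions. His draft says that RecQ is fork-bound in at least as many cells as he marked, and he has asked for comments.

**Review.** The scoring is consistent, but the conclusion assumes that unbound fluorophore always blurs away. In fact, it can pass such a persistence test in close to a third of cells, a background that untagged cells cannot reveal. The positions offer little support, because half and quarter windows may take up most of the nucleoid.

The essential addition is mYPet alone, expressed from the recQ transcription and translation signals and checked for comparable growth and brightness. This effect has not appeared uniformly across laboratories, so he should establish its size himself. Only an excess of stable foci beyond the variation between independent experiments indicates binding. If specific and background foci are independent, he can estimate the specific fraction as (f − b)/(1 − b), where f and b are the positive fractions for the fusion and mYPet alone.

He should also show that the excess falls in washed, non-growing stationary-phase cells, and calibrate detection with multicopy HolD and single-copy HolA. The words "at least" should go. Without an excess, the draft can say only that binding was undetected at the calibrated limit.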